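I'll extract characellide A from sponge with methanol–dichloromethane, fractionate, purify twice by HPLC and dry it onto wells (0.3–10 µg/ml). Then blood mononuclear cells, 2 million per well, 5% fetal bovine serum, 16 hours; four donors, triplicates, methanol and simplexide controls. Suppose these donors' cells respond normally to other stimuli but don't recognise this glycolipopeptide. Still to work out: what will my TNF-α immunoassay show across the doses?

If the cells do not recognise characellide A, any rise in TNF-α must come from something else that distinguishes its wells from the methanol wells. The obvious candidate is endotoxin. Sponges carry abundant bacteria, serum helps monocytes detect lipopolysaccharide, and a contaminant would increase with dose without being cancelled by the solvent control.

Roughly 10–100 pg/ml of potent endotoxin can produce a response, equivalent to 1–10 parts per million at the top dose, so ordinary chemical purity measurements cannot exclude it. The preparation nevertheless works strongly against carryover. Intact lipopolysaccharide extracts poorly into methanol–dichloromethane, and this large, aggregating material is unlikely to follow a small glycolipopeptide through fractionation and two HPLC separations. Several successive large losses make an active residue unlikely. Endotoxin introduced through shared medium or plates would raise the control wells too.

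The dried film is another difference, since it could injure cells at the highest loading. However, a few micrograms of lipid spread among two million cells in serum is unlikely to cause substantial injury, and toxicity would more probably lower an already small background than generate a convincing dose response.

The assay should therefore show essentially flat TNF-α from 0.3 to 10 µg/ml, at each donor's methanol baseline and possibly near the detection limit. Simplexide should give a rise in donors responsive to it. An unexpected increase with characellide A would warrant an endotoxin assay and TLR4 blockade, but it is not the predicted result.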